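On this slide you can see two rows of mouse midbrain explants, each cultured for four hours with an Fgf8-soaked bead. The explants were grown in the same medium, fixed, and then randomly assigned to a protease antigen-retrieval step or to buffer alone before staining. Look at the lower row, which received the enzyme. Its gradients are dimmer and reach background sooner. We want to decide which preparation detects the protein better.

Now, when living tissues differ during culture, one may deplete its bead faster, and you need bead-edge readings and earlier samples before interpreting a weak gradient. But ask yourselves when these two groups became different. It was after fixation. Throughout the time the beads were delivering protein, conditions were the same, so the enzyme cannot have changed that delivery.

We can therefore compare the endpoint images in the ordinary way. Subtract each preparation's background, compare signal against noise at matching distances, and choose the clearer stain. Here, that favours buffer alone.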